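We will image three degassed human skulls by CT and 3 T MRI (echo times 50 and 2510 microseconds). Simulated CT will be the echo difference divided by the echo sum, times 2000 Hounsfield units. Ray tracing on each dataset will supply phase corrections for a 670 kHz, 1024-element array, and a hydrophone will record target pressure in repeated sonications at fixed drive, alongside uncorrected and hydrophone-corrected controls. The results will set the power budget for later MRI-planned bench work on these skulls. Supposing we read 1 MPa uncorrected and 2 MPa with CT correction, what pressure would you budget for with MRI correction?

The skulls, array, drive and hydrophone are common to both corrections, so I can let attenuation and hydrophone calibration cancel. What remains is how each image represents bone thickness and sound speed.

My first concern is that the factor of 2000 is assumed without fitting. Cortical bone has a T2* of roughly 0.4 ms, so its signal is present at 50 microseconds and mostly gone at 2510. Its difference over sum approaches one, giving nearly 2000 Hounsfield units, while water barely decays and maps near zero. Both ends are about right. The ratio also removes coil sensitivity, and the echo spacing puts any residual fat approximately in phase with water at 3 T. Porous bone will be less accurate, because pore water contributes disproportionately to the signal.

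Would that error cancel? The part shared by all elements does, since a common phase offset leaves the focus unchanged. The part that varies with thickness and porosity does not. Doubling the pressure suggests that CT removes roughly 1.2 radians of phase scatter, if the errors are Gaussian. Mis-scaling that correction by 20% leaves about 0.24 radians, costing around 3% in pressure. Losing a quarter of the pressure would take about 0.75 radians of additional scatter, which seems unlikely with the skull's shape and cortical values approximately right.

MRI could also place the bone boundaries differently. At 670 kHz, each millimetre of thickness error costs roughly 1.2 radians, so errors varying by 0.3 mm across the array would lose about 6%. That is a small penalty, and CT has boundary errors of its own.

I would budget for roughly 1.9 MPa with MRI correction, with a plausible range of 1.7–2.1 MPa. That is practically the same as CT, requiring about 10% more power to reach 2 MPa, with the final setting taken from each skull's hydrophone reading.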